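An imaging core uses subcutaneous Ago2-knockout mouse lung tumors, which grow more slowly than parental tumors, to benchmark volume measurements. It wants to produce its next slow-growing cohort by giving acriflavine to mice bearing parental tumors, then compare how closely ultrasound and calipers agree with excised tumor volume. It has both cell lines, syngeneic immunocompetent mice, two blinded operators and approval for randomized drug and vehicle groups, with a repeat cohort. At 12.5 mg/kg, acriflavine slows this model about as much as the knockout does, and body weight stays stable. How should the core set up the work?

The benchmark needs tumors that grow slowly and have a volume that can be checked after excision. Acriflavine already provides the growth rate at a dose that leaves body weight stable. It may do so by a different mechanism from Ago2 loss, but that matters little when each tumor is compared with its own excised volume and no claim is made about Ago2.

A more relevant risk is that treatment changes the object being measured. Acriflavine can interfere with hypoxia signaling and vessel growth, so treated tumors might differ in necrosis, firmness or ultrasound contrast. However, a necrotic center still lies within the outer boundary that all three methods measure, and nothing stated suggests that this boundary will be lost. Wasting could alter the skin fold caught by calipers, but stable weight makes that unlikely. The drug's yellow color could hint at allocation, although it would not tell an operator the excised volume.

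Size is more likely to mislead. Skin thickness and small boundary errors contribute proportionally more to the measured volume of a small tumor. If all mice were collected on one day, the treated tumors would be smaller, and poorer agreement could be wrongly attributed to slow growth or treatment. An added knockout arm would not resolve this, and would be needed only to claim that the two slow models are interchangeable.

The core should therefore proceed with parental tumors randomized to 12.5 mg/kg acriflavine or vehicle, collecting both groups at the same preassigned target sizes within approved limits. Both blinded operators should take ultrasound and caliper measurements just before excision, with bias and limits of agreement against excised volume reported for each method and group. The approved repeat cohort can then show whether those estimates hold.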